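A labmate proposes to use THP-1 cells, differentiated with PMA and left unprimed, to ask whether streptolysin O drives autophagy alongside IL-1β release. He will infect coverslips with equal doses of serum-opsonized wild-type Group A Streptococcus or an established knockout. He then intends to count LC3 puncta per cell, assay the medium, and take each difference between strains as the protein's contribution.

The main weakness is that the plan uses only opsonized bacteria and never counts those inside. In these cells, loss of streptolysin O comes with substantially higher uptake for one mutant at least. That mutant induces less IL-1β than wild type without serum, but opsonization increases its uptake again and makes release nearly alike. He could therefore overlook a real contribution. Whether LC3 counts are affected is something his own wells must show.

I would revise the work as follows.

1. Prepare log-phase cultures of each strain with and without 1:200 pooled human serum. Infect for 30 minutes at MOI 10, then give 1 hour of penicillin at 100 µg/mL and gentamicin at 50 µg/mL.

2. Wash one set of wells four times, lyse with 0.025% Triton and plate. Leave a second set in antibiotics until the endpoint, then collect medium and plate those lysates to follow survival.

3. On companion coverslips, label bacteria with one fluorophore before permeabilization and a second after it. Those with only the second label are internal. This helps because colonies alone mix entry with early killing.

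4. Where loads differ, rerun both strains in both serum conditions with cytochalasin D or vehicle, and check the block by the same staining. If IL-1β holds steady, he should not ascribe it to uptake. If it declines, uptake plausibly contributes, although the activity of each bacterium remains unknown.

5. As an alternative, vary the inocula and compare at equal internal numbers. This suits LC3, since disrupting actin can itself affect autophagy. An IL-1β deficit that returns in the opsonized knockout would support the still untested idea that surplus bacteria were concealing it, although external exposure would now be unequal.

I would approve steps 1 to 3 now, and require step 4 or 5 before he assigns any effect to the protein at unequal loads.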